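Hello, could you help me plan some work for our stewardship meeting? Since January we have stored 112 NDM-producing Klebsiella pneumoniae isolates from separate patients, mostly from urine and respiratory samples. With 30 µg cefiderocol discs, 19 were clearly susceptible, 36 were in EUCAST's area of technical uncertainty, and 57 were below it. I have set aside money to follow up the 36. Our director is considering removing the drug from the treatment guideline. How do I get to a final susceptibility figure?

Retest all 93 uncertain or resistant isolates by iron-depleted broth microdilution, and postpone the guideline decision. In NDM-producing Klebsiella, even zones below the area of technical uncertainty (ATU) can be falsely resistant, probably because of near-breakpoint MICs, disc brand and agar composition. Following up only the 36 would leave your largest group unchecked, and half or more of it could be susceptible.

1. Mark the 93 as pending. Describe the present 17% as a provisional lower estimate.
2. Obtain iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, checking EUCAST's product warnings.
3. Inoculate the dilution series at 5 × 10⁵ CFU/mL, with controls. Incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Read the MIC as the first well with a button under 1 mm or only faint haze, or as the kit directs. Call 2 mg/L or less susceptible and anything higher resistant, subject to your current table.
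5. Add the MIC-susceptible isolates to the 19, divide by 112, and state the method.
6. To evaluate your discs, obtain MICs on the 19 as well, and tabulate categories above, within and below the ATU. State how you counted ATU results.
7. Calculate categorical agreement as matching categories over all isolates, aiming for at least 90%. Major errors are falsely resistant results over MIC-susceptible isolates and should not exceed 3%. Very major errors are falsely susceptible results over MIC-resistant isolates.
8. Send some discordant isolates to a reference laboratory, because commercial microdilution also makes errors.

Expect some true resistance. The evidence rests on few materials and probably few clones, without patient outcomes, so do not substitute a correction factor for retesting. Trust small zones alone only if your own comparison supports it. Since most of your discs need confirmation, I would make microdilution your primary test for these organisms.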